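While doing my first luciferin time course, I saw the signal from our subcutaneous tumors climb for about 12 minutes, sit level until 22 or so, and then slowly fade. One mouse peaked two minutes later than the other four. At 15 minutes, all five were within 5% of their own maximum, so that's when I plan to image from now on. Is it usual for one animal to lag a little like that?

Yes, that's entirely usual. A two-minute lag easily comes from small differences in luciferin absorption, tumor blood supply, body temperature or depth of anesthesia. Your curves look normal, and with all five mice within 5% of their maximum, 15 minutes is a good choice.

Keep the dose per body weight, injection route and anesthesia timing the same as in this run, and use a warmed stage. Count the 15 minutes from injection, and inject each group in quick succession so that everyone is on the plateau together. Position the tumors facing the camera the same way each time, and report total flux in photons per second so that you can adjust exposure as they brighten.

It's worth repeating the time course once the tumors are much larger, or if you start a treatment that affects their vessels, since either can shift the peak.

If you use IP injections, you'll occasionally see a mouse that is far dimmer than its last session or tumor size would suggest. That usually means the dose went into the gut or bladder. Take another image five to ten minutes later, and if it's still dim, reinject and image that mouse the next day.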